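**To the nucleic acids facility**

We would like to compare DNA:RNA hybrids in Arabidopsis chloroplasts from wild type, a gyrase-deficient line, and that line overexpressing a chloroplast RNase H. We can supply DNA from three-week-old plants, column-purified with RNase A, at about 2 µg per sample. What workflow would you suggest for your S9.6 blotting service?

**Reply**

Our blot reports whatever the antibody captures, and a catch named after its intended target overstates that target if other things are caught too. Seaweed chemists meet this when they weigh a calcium precipitate as alginate, although it includes other polysaccharides.

S9.6 also captures double-stranded RNA. Chloroplasts are rich in structured ribosomal RNA, so we suspect that some could remain and make your mutant look more hybrid-rich than it is.

We wouldn't rely on your overexpressing line to tell. In E. coli, such RNA can get through RNase A and give a signal that is strongest in the R-loop-prone mutant and weaker with extra RNase HI. We propose digesting two 300 ng aliquots per sample with about 2 units of RNase III, one with RNase H too, for three hours at 37°C. We'll repurify and blot them beside a mock digest, which should show whether our suspicion holds. You will receive, as hybrid, only the signal that adding RNase H eliminates.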